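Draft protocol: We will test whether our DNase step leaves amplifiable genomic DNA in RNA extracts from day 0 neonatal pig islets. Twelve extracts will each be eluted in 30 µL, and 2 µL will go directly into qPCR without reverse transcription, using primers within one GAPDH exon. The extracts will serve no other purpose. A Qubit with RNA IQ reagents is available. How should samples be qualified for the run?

Comments: Primers that cross a splice junction could miss genomic DNA, but these sit inside one exon. Qualifying enzyme-rich material by a quick score also raises a flag, because overlooked damage makes a target seem scarce. Day 0 islet RNA should be presumed degraded, at an integrity number near 2, and IQ may pass it even though it would perform badly in RT-qPCR.

That error requires RNA to be the template. Here the polymerase copies DNA, which RNase doesn't cut, and loading is by volume. Even thoroughly fragmented RNA leaves the answer unchanged, so use the standard procedure.

1. Accept all twelve extracts without RNA integrity testing.
2. Run 2 µL of each in duplicate.
3. Include the usual water blank and an extract spiked with pig genomic DNA.
4. If the controls behave, score specific amplification as DNA carryover.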